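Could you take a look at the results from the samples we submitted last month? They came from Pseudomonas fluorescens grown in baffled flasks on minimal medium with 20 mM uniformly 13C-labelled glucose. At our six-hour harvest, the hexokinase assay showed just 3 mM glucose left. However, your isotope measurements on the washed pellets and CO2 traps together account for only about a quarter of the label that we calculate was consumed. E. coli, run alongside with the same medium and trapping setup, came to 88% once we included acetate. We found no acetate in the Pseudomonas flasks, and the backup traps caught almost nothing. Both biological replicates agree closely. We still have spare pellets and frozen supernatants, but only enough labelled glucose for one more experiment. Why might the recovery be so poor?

The missing label is most likely in your supernatants as gluconate and 2-ketogluconate. P. fluorescens oxidises glucose to these acids in the periplasm and often releases them before using them. The hexokinase assay detects neither, so they count as consumed glucose. Your E. coli balance and empty backup traps argue against a trapping fault.

I would save the labelled glucose and work through your frozen material first.

1. Measure both acids by HPLC or LC-MS against standards. Together they would need to reach about 13 mM to explain the whole gap. An enzymatic gluconate kit is quicker, but misses 2-ketogluconate.
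2. Have total 13C measured in the filtered supernatant and subtract the residual glucose contribution. Any excess over the two acids suggests other products or polysaccharide, which carbon NMR can help identify.
3. If a gap remains, check the spare pellets against the biomass expected from optical density, since washing can lose cells. Dissolved bicarbonate may also have escaped counting if the cultures were not acidified.

If the supernatant closes the balance, you may not need a repeat. Otherwise, run an unlabelled time course to find when glucose and both acids are exhausted, and harvest the labelled run then. Sample cells, washes and supernatant, and acidify the remaining culture while sealed to drive dissolved CO2 into the traps.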